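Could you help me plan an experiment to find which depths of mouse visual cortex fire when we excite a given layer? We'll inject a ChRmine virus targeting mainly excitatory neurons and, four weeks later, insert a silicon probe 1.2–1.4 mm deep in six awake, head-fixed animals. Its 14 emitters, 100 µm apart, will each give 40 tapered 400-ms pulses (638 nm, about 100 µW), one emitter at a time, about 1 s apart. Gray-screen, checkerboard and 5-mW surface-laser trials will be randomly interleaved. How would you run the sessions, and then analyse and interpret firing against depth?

The main interpretive risk is that light excites opsin-bearing cells outside the intended layer. Red light scatters, ChRmine is sensitive, and deep pyramidal cells have dendrites in upper layers. However, 100 µW spreading from a small emitter weakens steeply, so direct drive should concentrate within roughly 100–200 µm. That blurs neighbouring layers, but erasing the depth map would require comparable drive across most of the cortex. A short lower-power series would check this.

The mouse might also see the light, producing visual responses. Mice are weakly sensitive at 638 nm, and an adapting gray screen makes this minor at 100 µW. Such responses would also be unlikely to follow emitter depth, and an opsin-free animal would reveal them.

For the sessions, confirm expression, insert perpendicular to the surface, allow about 20–30 minutes for settling, and track running and pupil size. The 560 emitter trials take roughly 10–13 minutes, plus controls. Use checkerboard current-source density and probe-track histology to assign layers. The array spans 1.3 mm and cortex is about 1 mm thick, so the deepest emitters will probably lie in or below white matter. Surface illumination provides a positive control, though it favours superficial cells.

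The plan should work as designed. Sort spikes, inspect waveforms around light transitions, and calculate each unit's rate change against matched gray-screen trials. Build a matrix of emitter depth against unit depth for each mouse, separating broad- and narrow-spiking units and early and late responses. Expect a diagonal band a few hundred micrometres wide, with activation following the emitter, weaker responses elsewhere and some suppression. Interpret this as the combined direct and synaptic response to stimulation centred at each depth. Off-diagonal firing suggests propagation between layers, but tapered 400-ms pulses cannot establish monosynaptic connections.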